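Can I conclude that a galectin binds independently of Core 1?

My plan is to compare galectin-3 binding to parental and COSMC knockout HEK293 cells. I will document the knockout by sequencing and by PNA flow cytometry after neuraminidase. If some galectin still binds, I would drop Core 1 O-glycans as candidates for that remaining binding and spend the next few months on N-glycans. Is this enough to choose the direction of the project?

Your inference needs cells that cannot make Core 1, and deleting COSMC does not guarantee that. HEK293 knockouts retain a low PNA signal sustained by COSMC2, a close relative of COSMC formerly written off as a pseudogene. The likely explanation is that it chaperones the Core 1 synthase just well enough to yield some product. You could therefore spend months on N-glycans while the ligand you excluded is still on the cells.

Knock out C1GALT1, the synthase gene, and verify the clone. Alternatively, disrupt COSMC2 in your existing line, which eliminates the leftover PNA staining. For that route, choose guides and genotyping primers that tell the two very similar genes apart.

Repeat the neuraminidase and PNA staining with parental and no-lectin controls, then measure galectin binding on separate aliquots. Do not try to correct the galectin values by the fraction of PNA signal remaining, because lectin brightness does not give the amount of Core 1. Move on to other ligands if binding persists in the new knockout.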